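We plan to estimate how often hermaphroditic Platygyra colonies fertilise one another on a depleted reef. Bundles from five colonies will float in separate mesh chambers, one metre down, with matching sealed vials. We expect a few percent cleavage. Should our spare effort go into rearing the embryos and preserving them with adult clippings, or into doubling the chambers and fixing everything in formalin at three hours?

Your estimate rests on a subtraction whose remainder is assigned to a single cause. Any other contribution that the blank fails to reproduce stays in that remainder, and matters most when the real signal is small. Microbiologists meet this when they measure polysaccharide by the Congo red it removes from solution: gentamicin precipitates the dye too, and a cell-free blank doesn't reliably account for the loss.

Your extra contribution is self-fertilisation, since every bundle brings its parent's sperm, whereas a neighbour's may never arrive. Doubling the chambers could give you a more precise figure for mating that isn't occurring.

Rear the embryos, then. A few percent cleavage can be wholly selfed with the vials at zero, and only offspring genotypes will tell you. Fixing at three hours would also hide delayed selfing, so score chambers and vials again at six.

Pick embryos out by the four-cell stage, before they become fragile, and grow them for about 36 hours. Type larvae, mothers and nearby gravid colonies at several hundred SNPs, with selfing allowed in the paternity analysis. Report total fertilisation multiplied by the outcrossed fraction of larvae.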